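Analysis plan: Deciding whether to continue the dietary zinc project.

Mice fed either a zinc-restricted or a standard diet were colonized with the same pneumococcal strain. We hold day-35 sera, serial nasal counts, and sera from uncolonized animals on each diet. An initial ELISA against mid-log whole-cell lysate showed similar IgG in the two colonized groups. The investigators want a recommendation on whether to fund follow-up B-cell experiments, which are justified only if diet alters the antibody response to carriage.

The recommendation will wait until the sera have been retested against biofilm lysate. Carriage exposes mice to biofilm bacteria, whose proteins are only partly represented in broth cultures. The existing assay could therefore conceal a diet effect and end the project wrongly.

1. We will qualify the coating strain, because poor biofilm formers offer little added signal. Washed, dried 24-hour cultures will be stained with 0.1% crystal violet, rinsed, extracted in acidified ethanol, and read at 595 nm. A strong former will be added if needed.
2. A 1:100 dilution in Todd-Hewitt broth with 0.5% yeast extract will stand in a 100 mm polystyrene dish for 24 hours at 37°C in 5% CO₂. After two gentle PBS washes, adherent cells will be collected in 1 mL PBS and pelleted.
3. Parallel broth cells will be harvested at an optical density of 0.3–0.5.
4. Both pellets will be lysed until clear at 37°C in Tris-buffered saline containing 1% Triton X-100, deoxycholate, and SDS.
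5. Following BCA and stained-gel checks, each lysate will be coated at 2 µg/mL in PBS overnight at 4°C, with minimal, matched detergent.
6. All sera will be titrated around 1:1,000 on both coatings and compared at an unsaturated dilution. Uncolonized controls must remain low. An unencapsulated derivative will indicate capsule's contribution.
7. We will report both background-corrected signals and each mouse's biofilm-to-broth ratio, flagging denominators near background. Diet effects will be estimated with confidence intervals for each coating, and nasal counts examined for unequal exposure.

A convincing difference on either coating, unexplained by carriage density, will support funding. We will recommend stopping only if both intervals exclude a meaningful effect, defined before retesting. Other outcomes will be considered inconclusive.

This approach has limited validation, and dish biofilms only approximate nasal growth. Identifying the antigens involved would require purified proteins.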